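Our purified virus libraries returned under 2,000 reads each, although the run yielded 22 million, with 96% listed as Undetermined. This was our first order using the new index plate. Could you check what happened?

Most likely the sample sheet doesn't match the new index plate, in which case your reads can be recovered without resequencing. I can't see your run files here, but the quickest check is to compare the plate's index list with Top_Unknown_Barcodes.csv from BCL Convert, or the unknown barcodes in the bcl2fastq report.

- If abundant pairs match other wells or another index set, the sheet lists the wrong indexes or the plate was rotated. Correct the sheet and demultiplex again, confirming sample identities against the bench record.
- If i7 matches but i5 is reverse complemented, flip i5 in the sheet and demultiplex again. The required orientation depends on the instrument and software.
- If only the first eight bases match, check for 10-base indexes read or entered as eight, and adjust the sheet and cycle settings.
- If the indexes are mostly G, N or noise, align some Undetermined reads. Mostly PhiX means your libraries barely clustered, so check adapter compatibility, quantify by qPCR and repool. Mostly virus means the index reads failed, which needs a rerun unless one good index distinguishes every sample.

Ask the facility now to keep the raw run folder, since demultiplexing again is easiest from the BCL files. Send them the plate name, lot and well map too, and hold on to the remaining libraries.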